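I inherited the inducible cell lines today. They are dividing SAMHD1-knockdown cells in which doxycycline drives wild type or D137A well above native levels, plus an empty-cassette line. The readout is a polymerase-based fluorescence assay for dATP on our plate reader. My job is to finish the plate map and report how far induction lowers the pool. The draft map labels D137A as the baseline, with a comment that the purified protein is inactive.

I should build a D207N line as the hydrolase-dead control and move D137A to the test wells. D207N breaks catalysis itself. D137A impairs activation and tetramer formation, and when abundant in cells it can still remove some dNTPs. Switching to induction and fluorescence does not remove that possibility. If my baseline is already lowered, I will understate what wild type does.

I'll give all four lines doxycycline, match SAMHD1 levels by blot, and convert fluorescence to dATP per cell. From independent inductions I'll estimate R = (empty cassette − mutant) / (empty cassette − wild type) and its spread. I anticipate roughly zero for D207N and something short of one, but above zero, for D137A.

Not every lab sees the same behavior, so I need a pilot plate, with some extracts cross-checked by LC-MS/MS. Should D137A lower dATP, I can turn the doxycycline down toward native expression and see whether the effect fades. Until then, compensation by abundance is only a guess.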